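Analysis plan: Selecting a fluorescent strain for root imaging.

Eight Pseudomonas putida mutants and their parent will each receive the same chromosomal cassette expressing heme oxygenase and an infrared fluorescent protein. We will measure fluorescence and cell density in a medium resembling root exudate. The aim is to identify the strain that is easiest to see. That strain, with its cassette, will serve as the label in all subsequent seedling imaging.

The primary outcome will be background-corrected infrared fluorescence divided by cell density at a fixed harvest time. Each strain will be grown in four independent cultures, with randomized plate positions and constant instrument settings. We will report its brightness relative to the cassette-bearing parent, with a confidence interval.

All ranked strains will carry the cassette. This would be inadequate for determining how a mutation alone affects heme, since a heme-degrading construct can reverse the order of mutant and wild type. Such a question calls for chemical measurements in matched strains without the construct. Here the quantity of interest is the light emitted by a strain that will always contain the cassette. A mutation that helps only in its presence is just as useful as any other, so no cassette-free heme comparison is required, and results will be described in terms of brightness.

Growth rate and signal stability over serial passage will be secondary outcomes. The three leading strains will be retested on seedlings, and we will adopt the brightest one that colonizes roots normally and retains its signal.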